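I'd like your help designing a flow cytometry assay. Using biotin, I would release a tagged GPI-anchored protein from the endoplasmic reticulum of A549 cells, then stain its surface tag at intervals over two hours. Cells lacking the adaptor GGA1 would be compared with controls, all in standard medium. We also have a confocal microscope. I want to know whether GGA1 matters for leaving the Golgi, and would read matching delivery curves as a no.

Normal delivery can conceal a dependency. HeLa cells lacking another adaptor, AP-1, export GPI-anchored cargo from the Golgi almost normally, but take 1.5 to 2 times as long as controls without microtubules. Your adaptor could be overlooked in the same way.

Run both lines with and without 10 µM nocodazole, which removes microtubules, from four hours before release onward. Surface staining combines several transport steps, so also image all Golgi stacks and compare half-times from peak fluorescence. Treated controls must keep exporting.

If the defect grows or intact knockouts show excess tubules, report both conditions and investigate sorting. If neither happens, accept your original reading.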